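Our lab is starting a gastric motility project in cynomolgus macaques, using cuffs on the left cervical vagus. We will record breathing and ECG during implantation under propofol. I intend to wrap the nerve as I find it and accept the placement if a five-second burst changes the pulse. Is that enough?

No. Locate and exclude the sympathetic trunk first. In the closely related rhesus, it can adjoin or merge with the vagus, so an intact bundle may contain both. Trace it under magnification and separate it, opening shared epineurium only where fused and protecting the fascicles. Then try 30-second trains during spontaneous breathing, since brief bursts can miss respiratory slowing. Rhesus typically breathe more slowly with little pulse change, while acceleration warrants inspection, reseating and retesting. That evidence is limited and may not transfer, so document the anatomy and repeat the responses in each cynomolgus.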